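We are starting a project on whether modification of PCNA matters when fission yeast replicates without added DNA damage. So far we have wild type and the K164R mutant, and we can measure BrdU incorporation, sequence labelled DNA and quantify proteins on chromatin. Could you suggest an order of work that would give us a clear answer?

First add rad18Δ, pli1Δ and rad18Δ K164R, because your present pair will overstate what modification does. K164R acts like partly faulty PCNA. Cells lacking the ubiquitin ligase Rad18 do not share its marked bulk slowdown, and cells lacking Rad18 or the SUMO ligase Pli1 do not share its drop in DNA-bound Polε. Neither defect should be credited to lost modification. Not every lab finds the same, so confirm this in your strains.

Next, score entry and progression separately. Accept a phenotype as ubiquitylation-dependent only when rad18Δ and K164R both show it and combining them adds nothing.

Then concentrate on rad18Δ. Divide each BrdU dot-blot signal by the finished signal to obtain progress, G. Convert sequencing enrichment over input in 300 bp bins to local replication, using enrichment × G/final enrichment. Fit cumulative normal curves against G and compare at one quarter, one half and three quarters completion. Expect late regions to trail.

Finally, check origin usage in hydroxyurea, and look for reduced PCNA on late S-phase chromatin and increased single-stranded gaps.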